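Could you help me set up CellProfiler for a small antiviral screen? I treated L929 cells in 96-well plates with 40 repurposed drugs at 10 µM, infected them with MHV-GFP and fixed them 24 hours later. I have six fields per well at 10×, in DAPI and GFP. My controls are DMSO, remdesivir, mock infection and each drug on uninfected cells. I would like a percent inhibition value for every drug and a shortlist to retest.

The standard pipeline counts nuclei inside green regions, but it misses syncytia that have lost GFP while dying and are still attached. Your DMSO wells probably contain the most, so useful drugs could look weak. I would build it this way.

1. Run IdentifyPrimaryObjects on DAPI, keeping oversized objects.
2. Threshold GFP against the mock wells.
3. Apply SplitOrMergeObjects to the nuclei by distance, then keep large clusters as syncytia, regardless of colour. Tune this against examples you have circled, including dark ones. Equally confluent mock wells should yield almost none.
4. Export nuclei, GFP area, syncytium count and syncytium area per imaged area.
5. For each infection readout, compute 100 × (DMSO − drug) / (DMSO − mock) from that plate's control means.

Shortlist drugs that reduce both GFP and syncytia without losing cells, as remdesivir should. Your drug-only wells will expose clumping unrelated to infection. I can't predict how much GFP alone would miss, so overlay the masks and measure the dark share under each treatment.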